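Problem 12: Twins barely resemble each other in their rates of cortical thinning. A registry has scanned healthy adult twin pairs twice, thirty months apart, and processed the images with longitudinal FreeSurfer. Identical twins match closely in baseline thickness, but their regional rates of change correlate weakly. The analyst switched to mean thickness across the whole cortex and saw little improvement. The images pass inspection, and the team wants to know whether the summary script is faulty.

Likely cause: The script is probably fine. Averaging cancels some measurement error, but it cancels a similar share of the real differences in thinning. Change in mean thickness is therefore about as reliable as change in a typical region, or a little better. Over thirty months both are mostly noise, which weakens twin correlations.

Check: Work through these steps for the mean and each region.

1. Find comparable adults with at least four scans spanning more than four years. Remove nonlinear age, sex and scanner effects, and fit personal slopes in percent per year. Their variance is S. Your own short-interval slopes are too noisy to supply it.
2. Find rescans taken days to weeks apart. Halve the variance of the paired percentage differences to get E. Same-session pairs can share errors.
3. Compute reliability as S/(S + E/T), where T sums the squared deviations of scan times from their mean. Here T is 3.125.
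4. Repeat with other source cohorts, because rankings transfer poorly.

Remedy: Extend follow-up. Two scans five years apart quadruple T.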